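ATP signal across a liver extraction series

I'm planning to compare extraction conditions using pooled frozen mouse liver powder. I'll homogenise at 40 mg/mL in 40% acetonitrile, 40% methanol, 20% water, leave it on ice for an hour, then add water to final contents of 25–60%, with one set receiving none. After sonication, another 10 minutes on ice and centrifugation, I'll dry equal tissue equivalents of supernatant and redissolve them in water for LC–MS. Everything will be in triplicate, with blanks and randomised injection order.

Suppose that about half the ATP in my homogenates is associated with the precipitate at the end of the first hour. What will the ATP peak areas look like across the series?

ATP peak areas should be lowest with no added water and rise as water content increases, levelling off if release nears completion. With half the ATP already in solution, the ceiling is roughly twice the no-addition signal, although the exact water content needed to approach it has to be measured.

ATP is highly charged and poorly soluble in organic-rich mixtures, so it comes down with protein and salts. The precipitate is still present when you add water, and sonication helps that ATP redissolve. Drying equal tissue equivalents means dilution will not lower the peaks.

Could the extra volume be responsible instead? Going from 20% to 60% water doubles the volume. With simple partitioning and unchanged solvent composition, that would raise the dissolved share from a half to roughly two-thirds, and by less at intermediate steps. This pushes in the same direction, while ATP's solubility changes far more steeply with water content. It does not alter the expected trend, and the wetter extractions should give you more ATP signal per milligram of liver.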